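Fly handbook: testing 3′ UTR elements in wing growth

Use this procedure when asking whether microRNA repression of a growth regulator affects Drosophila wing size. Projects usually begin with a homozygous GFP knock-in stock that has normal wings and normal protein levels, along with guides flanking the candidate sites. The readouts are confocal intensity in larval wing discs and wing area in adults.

1. Make the identical deletion in GFP and untagged stocks. A tag can weaken a protein enough to hide overexpression defects, even when the stock looks healthy.
2. Keep both parents, because each mutant needs its own baseline.
3. Quantify expression in tagged discs, dividing mutant by parental fluorescence after background subtraction. Match stage and region, since both affect intensity.
4. Measure wings in all four stocks, but base conclusions on untagged flies, which make native protein. Smaller defects in tagged flies, despite similar mRNA changes, suggest tag interference.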